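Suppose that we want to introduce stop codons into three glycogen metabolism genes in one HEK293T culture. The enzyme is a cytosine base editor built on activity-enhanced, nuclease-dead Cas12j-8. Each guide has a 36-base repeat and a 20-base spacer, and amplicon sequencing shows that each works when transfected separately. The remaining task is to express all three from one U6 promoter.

Join the guides directly, in the order U6, repeat, spacer 1, repeat, spacer 2, repeat, spacer 3, terminator. The insert measures about 3 × (36 + 20) + 7 = 175 bases before cloning ends, with the seven covering initiation and termination.

Biochemistry seems to forbid this design, because purified Cas12j processes arrays with the RuvC site that the editor lacks. Yet in HEK293T cells, a plain three-guide array edits about as well as single guides, and editing persists without a 3′ HDV ribozyme. Two precautionary tRNAs would add some 140 bases to solve a problem that may never arise.

Test the array against each single guide and a mixture of all three plasmids, holding editor and total guide DNA constant. Keep it if it matches the mixture within replicate variation. If it alone lags, try reordering spacers, a terminal repeat or a 3′ ribozyme, and then internal processing elements. These remedies are unproven.

The evidence is narrow and the mechanism unknown, so repeat the comparison for longer arrays or other cells.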